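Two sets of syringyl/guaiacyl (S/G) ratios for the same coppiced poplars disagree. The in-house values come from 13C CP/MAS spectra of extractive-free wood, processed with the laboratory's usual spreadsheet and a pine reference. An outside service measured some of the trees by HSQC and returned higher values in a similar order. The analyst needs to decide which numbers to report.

Check whether the spreadsheet scales pine to the 148 ppm shoulder and subtracts it. That operation retains trends but cuts S/G by about half and flattens differences between trees. The likely culprit is a softwood shoulder near 153 ppm that poplar G lignin does not match, so some S is lost.

To correct this, return to the unsubtracted spectra.

1. Place pseudo-Voigt peaks, initially 90% Gaussian, at 153 ppm for S and at 148.5 and 146.5 ppm for G. Add any overlapping neighbors.

2. Refine them on one representative tree, permitting shifts of about 0.1 ppm and small width and shape changes.

3. Most importantly, hold those parameters constant and fit only amplitudes for every tree.

4. Divide the S area by the sum of both G areas.

5. Run the procedure about seven times, with starting Gaussian fractions from 90% to 10%, and report the mean and standard deviation.

Agreement with HSQC or pyrolysis mass spectrometry should improve considerably, although both are semi-quantitative. Success varies among laboratories, so recheck against the service's values and examine residuals at both extremes.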